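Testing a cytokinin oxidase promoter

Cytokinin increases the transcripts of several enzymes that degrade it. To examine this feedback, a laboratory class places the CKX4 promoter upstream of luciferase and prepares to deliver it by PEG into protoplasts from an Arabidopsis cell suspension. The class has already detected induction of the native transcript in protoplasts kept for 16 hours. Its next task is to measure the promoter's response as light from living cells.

The light assay should begin about 6 hours after transfection. Reusing the 16-hour rest would allow hormone-independent expression to build a background that can obscure most of the induction, although native genes still respond. Stored luciferase is the likely cause, and division by baseline does not remove its effect.

Keep the washed cells at about 25°C. At hour 6, set out at least four wells each for hormone and mock, add D-luciferin to 200 µM, and measure every 5 minutes, confirming that the groups match. At hour 7, supply 1 µM trans-zeatin or solvent and immediately continue recording for up to 10 hours. From the areas under the post-treatment curves, report both the treated/mock ratio and the treated − mock difference.

Six hours is a starting value drawn from one cell culture. For an untested promoter, also examine 4 hours, 8 hours and overnight, and select the rest that best distinguishes the treatments relative to noise. Brightness alone is a poor guide.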